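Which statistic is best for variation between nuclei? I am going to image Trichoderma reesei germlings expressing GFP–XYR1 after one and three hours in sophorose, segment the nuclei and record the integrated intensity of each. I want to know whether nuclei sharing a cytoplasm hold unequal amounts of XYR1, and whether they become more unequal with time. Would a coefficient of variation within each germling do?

It would, provided the intensity represents intact XYR1. Across your time window, anti-GFP blots of non-denaturing extracts from such germlings show the full-length fusion waning and GFP-sized fragments gaining, despite accounts of vivid nuclei. If those fragments sit in nuclei, your statistic would mix variation in XYR1 with variation in loose tag.

The fragments might instead form during extraction, so don't give up on the images yet. Harvest the imaged cultures at both times. Put half of each through your standard extraction and half straight into TCA. Blot them together with anti-GFP, resolving the fusion from 27 kDa GFP, with untagged, stable-fusion and GFP-only controls.

If the TCA samples are predominantly full length at both times, calculate standard deviation divided by mean for the background-corrected nuclei in each germling, and interpret it as variation in XYR1. If fragments are still prominent, the blot cannot correct individual nuclei, because it pools whole cells. In that case, give overall XYR1 abundance from the full-length TCA band and report your statistic as variation in nuclear GFP signal.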